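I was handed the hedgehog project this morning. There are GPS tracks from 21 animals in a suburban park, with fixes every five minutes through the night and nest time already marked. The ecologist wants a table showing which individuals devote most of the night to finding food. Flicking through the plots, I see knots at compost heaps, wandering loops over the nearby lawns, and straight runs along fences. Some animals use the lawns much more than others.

Those lawn loops could be a second, wider scale of search. A search-versus-transit model might call them travel, making my lawn users look like reluctant foragers. I'll fit hidden Markov models to all animals together, first with two movement states, then with focused search, broad search and transit. After mapping both, I'll keep three if the loops form a coherent state and transit shrinks to the fast, straight runs. Then I'll sum both search states per hedgehog and see whether the ranking holds. Without feeding records, my table must say putative foraging.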